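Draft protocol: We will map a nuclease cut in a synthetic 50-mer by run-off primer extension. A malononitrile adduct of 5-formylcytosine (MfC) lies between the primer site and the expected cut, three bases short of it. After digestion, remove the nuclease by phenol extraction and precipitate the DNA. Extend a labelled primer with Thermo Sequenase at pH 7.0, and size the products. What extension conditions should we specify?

Comments: Nuclease carry-over is the familiar hazard, and your extraction deals with it.

However, you are treating the end of synthesis as the end of the template, with an ambiguously pairing base along the way. If either pairing leaves the polymerase struggling to continue, some copies will end where the template doesn't.

Stops at MfC would fall just below your true run-off band and could be reported as a second cut. At pH 7.0 this enzyme inserts both A and G there, and the stops come from A, even though the adduct is usually read as T. Tilt the competition towards G:

1. Use 37.5 µM dATP and 150 µM dGTP, with 75 µM each of dCTP and dTTP.
2. Extend for two hours at 60 °C.
3. Run undigested template alongside, and count only bands above that background as cuts.
4. If that control still pauses strongly, lower the dATP:dGTP ratio again, checking that dATP shortage adds no stops.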